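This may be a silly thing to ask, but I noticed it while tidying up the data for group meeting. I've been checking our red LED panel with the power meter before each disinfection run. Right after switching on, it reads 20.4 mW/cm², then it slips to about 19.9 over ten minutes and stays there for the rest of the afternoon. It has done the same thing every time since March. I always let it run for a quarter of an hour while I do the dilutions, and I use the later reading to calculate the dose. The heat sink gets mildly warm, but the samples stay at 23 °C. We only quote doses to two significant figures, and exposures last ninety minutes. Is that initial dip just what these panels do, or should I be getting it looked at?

Yes, that is just what LED panels do, and there is no need to get it looked at. LEDs become slightly less efficient as they warm up, and red ones are particularly sensitive, so the output falls until the heat sink reaches a steady temperature. A drop of about 2.5% that settles in ten minutes is entirely ordinary, and seeing the same readings since March suggests that the panel is in good health.

Your routine already deals with it. The fifteen-minute warm-up means the samples only ever see the stable output, and the later reading is the right one to use. At 19.9 mW/cm² for ninety minutes, the dose is 107 J/cm², which you would quote as 110. Even the switch-on reading would give 110 J/cm², so the reported figure is the same either way. The difference is also probably smaller than the meter's calibration uncertainty, which is typically a few percent. The mildly warm heat sink is doing its job, and with the samples at 23 °C you have no heating problem.

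Carry on as you are, with no corrections to the old data. For group meeting or the methods section, it is enough to say that irradiance was 20 mW/cm², measured after a fifteen-minute warm-up. I would only investigate if the reading stopped levelling off, or if the settled value began creeping down from week to week, and your usual check would catch both.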